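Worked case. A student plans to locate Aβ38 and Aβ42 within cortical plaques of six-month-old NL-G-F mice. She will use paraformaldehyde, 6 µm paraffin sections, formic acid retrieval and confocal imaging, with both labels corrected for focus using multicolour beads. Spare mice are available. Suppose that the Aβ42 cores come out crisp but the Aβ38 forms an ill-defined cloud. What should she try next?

One channel being out of focus is the obvious suspect, but the bead correction covers it. The cloud would, however, be seen at the end of a sequence in which an early step must protect the specimen from later ones. When protection is inadequate, adjusting the later steps may achieve little, because the weakness is already in the material.

Here the early step is fixation, which may leave rapidly deposited plaques too fragile for formic acid. That account is incomplete, since Aβ38 stays hazy after citrate autoclaving, which also barely reveals Aβ42. Changing retrieval would therefore waste sections, while accepting the cloud could mean reporting an artefact as a peptide halo.

She should change the fixative. Paraformaldehyde gives this hazy Aβ38 pattern in NL-G-F mice, whereas Davidson's or Bouin's fluid gives solid plaques. After perfusing a few spare animals with PBS, she should immediately put one hemisphere in paraformaldehyde and the other in Davidson's (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3) for one day. Both then receive four minutes of 98% formic acid, double labelling and identical imaging. If the cloud is a preparation effect, the Davidson's side should show compact Aβ38.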